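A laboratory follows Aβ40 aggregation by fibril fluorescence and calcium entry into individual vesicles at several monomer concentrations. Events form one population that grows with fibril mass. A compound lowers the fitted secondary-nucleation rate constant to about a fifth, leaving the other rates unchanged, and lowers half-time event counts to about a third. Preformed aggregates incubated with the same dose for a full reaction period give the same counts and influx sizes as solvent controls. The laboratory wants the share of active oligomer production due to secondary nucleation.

An event count reflects both how many oligomers exist and how well they permeabilise membranes. Inhibition misleads about origin when a compound silences oligomers already made, because even primary products can then vanish. Here, preformed aggregates keep their activity in the compound, so the decrease can be read as reduced production.

Begin with the balance for oligomer abundance O:

dO/dt = k₁m^p + k₂m^q·M − k₃O.

Here m is free monomer, M is fibril mass, and p and q are reaction orders. Call the primary production term P and the secondary term S. The last term describes oligomer loss.

Next, compare reactions with equal starting concentrations at their own half-times. Both then have the same m and M, so the compound leaves P alone and changes S to rS, where r is the fraction of k₂ remaining.

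Subtract the blank and use a common dilution at which no more than 10–20% of vesicles respond, keeping counts roughly proportional to O.

If oligomers turn over quickly relative to fibril growth, production approximately balances loss. The control then contains (P + S)/k₃, and the treated reaction contains (P + rS)/k₃. Their count ratio is R = (P + rS)/(P + S).

Define the secondary share as f = S/(P + S). Substitution gives R = 1 − f(1 − r), and hence f = (1 − R)/(1 − r). With R near one third and r near one fifth, f is roughly 0.8.

Finally, check the turnover approximation by fitting the full equation across all concentrations, with m and M constrained by the fibril curves. Use the fitted share if turnover is slow, and estimate uncertainty from replicates.

Subject to that fit, secondary nucleation supplies about four fifths of active oligomer production at the half-time. The estimate does not cover oligomers that admit no calcium.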